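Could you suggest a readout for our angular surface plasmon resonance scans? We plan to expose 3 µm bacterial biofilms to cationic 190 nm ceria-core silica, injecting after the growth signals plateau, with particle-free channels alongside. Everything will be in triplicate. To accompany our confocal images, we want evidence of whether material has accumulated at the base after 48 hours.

Ordinary growth could mimic accumulation, but your plateau and control channels account for that.

The customary readout, resonance angle, sums what enters the sensing zone and what leaves it, so a loss can conceal a gain. In biofilms it can sink for about eight hours regardless of penetration, probably as the base loosens. Early comparisons therefore need minimum reflectivity, especially as the faint waveguide feature can vanish.

To be misled by that fall, however, you must take your reading before accumulation overtakes it. Yours comes at 48 hours, when penetrating particles of this kind lift the angle above its starting value and weakly interacting ones leave it near baseline.

So use the angle. Fit the dip at injection and at 48 hours, take the difference, and subtract the control's change. A rise beyond replicate variation supports accumulation at the base.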